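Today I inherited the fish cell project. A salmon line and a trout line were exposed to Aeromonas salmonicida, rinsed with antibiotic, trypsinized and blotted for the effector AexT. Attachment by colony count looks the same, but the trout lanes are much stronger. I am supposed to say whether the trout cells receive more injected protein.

I can't tell yet. The trout cells might engulf more bacteria, sheltering their AexT from trypsin without changing total colonies. On matched slides, I'll label bacteria in one color before permeabilization and another afterward. Those with only the second color are inside. I'll count inside and outside bacteria per cell separately, then compare each trout/salmon ratio with the band ratio. If AexT follows the inside count, I'll report more cell-associated effector accompanying greater uptake, with injection unresolved. Similar or negligible uptake would leave injection a reasonable explanation.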